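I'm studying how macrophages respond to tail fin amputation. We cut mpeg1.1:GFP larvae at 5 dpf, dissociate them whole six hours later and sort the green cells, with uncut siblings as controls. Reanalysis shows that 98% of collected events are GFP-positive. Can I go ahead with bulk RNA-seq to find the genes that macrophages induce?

Establish cell identity first, because your 98% measures only fluorescence. Metaphocytes, dendritic-like cells, NK-like cells and neutrophils also express mpeg1.1 at this age, so autofluorescence gating keeps them, and changes in their proportions after amputation can resemble induction. Add a red mfap4 reporter and collect double-positive cells. That remedy needs testing in your fish: confirm by qPCR that epcam, flt3, eomesa and mpx fall relative to total GFP cells, and count leftover contaminants by in situ hybridization. If it fails, use single-cell sequencing and sum macrophage counts within each replicate.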